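Anyone weaning mice early might assume that one soft food is as good as another. But pups separated from their mothers are underweight and hormonally stressed on recovery gel, and nearly normal on wet chow. The gel possibly malnourishes them.

Plain agar seems equally innocent. On it, fly larvae tolerate Erwinia-laced yeast that they flee on nutrient agar, probably because underfed bacteria make no repellent. In both cases, food is present without necessarily being enough.

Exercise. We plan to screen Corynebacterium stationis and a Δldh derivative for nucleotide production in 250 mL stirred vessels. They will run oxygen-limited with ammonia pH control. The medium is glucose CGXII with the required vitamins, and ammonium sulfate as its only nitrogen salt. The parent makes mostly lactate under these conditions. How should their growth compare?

Solution. Look at how the cells are fed. When a ration is trimmed, its shortcomings can masquerade as harm done by the treatment. Here the deletion is the treatment, and CGXII without its customary urea is the gel. The mutant may also receive less nitrogen, because ammonia arrives only as acid forms. Suspect a growth deficit that overstates the deletion's cost.

Its size is unknown in this species. In C. glutamicum, however, Δldh growth is roughly halved without urea and about parental with it, for reasons still unproven.

So test urea before blaming redox balance. Grow both strains in replicate with and without 5 g/L, filter-sterilised, and record ammonia delivered. If the lesson transfers, the gap should shrink. Shortlist by product per dry biomass, check absolute titre, and let fed-batch in the better medium decide.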